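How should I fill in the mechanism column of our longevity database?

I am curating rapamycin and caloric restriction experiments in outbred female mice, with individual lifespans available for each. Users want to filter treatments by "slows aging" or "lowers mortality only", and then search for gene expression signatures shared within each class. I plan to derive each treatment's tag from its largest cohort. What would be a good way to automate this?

Make "unclassified" the default. In such mice, either treatment's benefit can be distributed quite differently between Gompertz slope and baseline when husbandry and feeding differ, despite similar hazard ratios and a highly significant fit in one cohort. Your signature searches would inherit whichever label the largest cohort happened to give.

Store each cohort's hazard ratio, starting age, chow, housing and feeding schedule. Compare slope and baseline effect sizes directly across independent cohorts from matching starting ages. Award a tag only where the split repeats, attach those conditions, and exclude unclassified treatments from the class searches.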